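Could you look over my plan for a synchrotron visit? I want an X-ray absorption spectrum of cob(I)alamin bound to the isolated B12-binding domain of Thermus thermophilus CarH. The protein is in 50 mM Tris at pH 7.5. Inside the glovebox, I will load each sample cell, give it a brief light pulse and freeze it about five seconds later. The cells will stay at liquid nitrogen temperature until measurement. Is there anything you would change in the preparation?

Your preparation is fine. Buffer choice matters when this domain has to hold Co(I) in anaerobic solution for many minutes, because it passes to Co(II) sooner in Tris than in phosphate. Even in Tris, though, the wild type takes about an hour to convert fully at room temperature. You freeze after five seconds, when very little has decayed, so an exchange would gain you practically nothing. Keep your Tris stock, have the cryogen ready before each pulse, and illuminate and freeze the cells one at a time as planned.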